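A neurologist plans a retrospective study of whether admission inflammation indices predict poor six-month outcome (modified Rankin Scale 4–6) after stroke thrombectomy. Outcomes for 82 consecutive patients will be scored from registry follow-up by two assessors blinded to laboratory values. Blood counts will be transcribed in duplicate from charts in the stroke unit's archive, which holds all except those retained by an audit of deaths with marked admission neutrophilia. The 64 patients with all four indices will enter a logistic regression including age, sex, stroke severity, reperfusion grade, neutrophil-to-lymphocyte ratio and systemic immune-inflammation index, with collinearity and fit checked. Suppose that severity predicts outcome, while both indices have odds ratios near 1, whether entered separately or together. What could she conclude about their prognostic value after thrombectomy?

It helps to follow a blood count from admission to the regression. It is measured, filed in a chart, archived, transcribed and converted into indices. Duplicate transcription protects the copying, and blinded scoring protects the outcome, but a count only gets that far if its chart is in the archive. The audit has removed patients who died with marked neutrophilia. Their outcomes reach the registry, while their counts are left behind, so they drop out when complete indices are required.

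Death is Rankin 6, and neutrophils are in the numerator of both the neutrophil-to-lymphocyte ratio and the systemic immune-inflammation index. These are therefore the patients who would most strongly link high indices to poor outcome. Patients with neutrophilia who recovered stay in, as do those who died with ordinary counts. Selection on both predictor and outcome pulls a positive odds ratio towards 1, or even below it.

Is the loss large enough? Eighteen of 82 patients are missing, or 22%, though we don't know how many the audit holds. As an illustration, suppose the 64 split into high and low index groups, each with 12 poor and 20 good outcomes, giving an odds ratio of 1. Restoring nine deaths to the high group makes it 1.75, and restoring eighteen makes it 2.5.

At the last step, the two correlated indices could obscure each other, but their null results when entered separately dispose of that explanation. Good fit and a surviving severity effect offer no reassurance about the missing charts, since severity can still predict outcome among those who remain.

She cannot conclude that the indices lack prognostic value. She has only found no association in a small sample stripped of the cases most likely to show one. She should recover the audited charts, or obtain the counts from the laboratory system, and refit with as many of the 82 as possible. The odds ratios will probably rise, though only those data can show whether the indices add usefully to severity.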